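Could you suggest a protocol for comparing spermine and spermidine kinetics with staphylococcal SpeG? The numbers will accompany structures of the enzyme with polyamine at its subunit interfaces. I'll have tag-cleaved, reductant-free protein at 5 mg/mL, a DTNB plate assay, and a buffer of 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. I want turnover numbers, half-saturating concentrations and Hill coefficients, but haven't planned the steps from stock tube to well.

With such a large dilution, people usually fear losing protein to the plastic, but your Triton should limit that.

The less obvious issue is that the molecules you are titrating also bind where the subunits meet. A substrate in that position can influence which form of the enzyme exists. Dilute the protein without it, and a short assay may describe a poorly active form, or one still changing.

For this SpeG, spermine orders an allosteric loop and shifts oligomerisation, which may prime it; spermidine also seems to prime it, though its structural effects are less clear. Adding polyamine-free enzyme last can lower turnover and raise the half-saturating concentration by tens of times each, though priming may not explain the entire difference. It can also increase apparent cooperativity, which you would be tempted to explain with your structures.

Keep SpeG with the polyamine being tested throughout, pre-incubate at each concentration, and add acetyl-CoA last. Make a separate 100 µg/mL stock in 4 mM of each polyamine. From these, prepare 40× stocks in 0.4 mM, aiming initially for 1 nM final monomer with spermine and 2.5 nM with spermidine. Dilute twentyfold into twice each final concentration, covering up to 1.5 mM final and counting the 10 µM carried over.

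Pre-incubate 50 µL per well, trying longer times until rates agree, then start with 50 µL of 2 mM acetyl-CoA. Stop within five minutes at 22°C, aiming for about 10% consumption. Expect half-saturation near 60–70 µM for both, with Hill coefficients near 1 for spermine and 2 for spermidine. If half-saturation is millimolar or the spermine curve is sigmoidal, check that every dilution contained polyamine.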